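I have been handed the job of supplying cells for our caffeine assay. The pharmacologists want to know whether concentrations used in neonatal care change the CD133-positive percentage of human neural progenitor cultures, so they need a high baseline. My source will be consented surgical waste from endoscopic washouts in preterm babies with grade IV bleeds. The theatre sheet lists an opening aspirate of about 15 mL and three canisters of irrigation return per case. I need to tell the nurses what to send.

The usual move with scarce cells is to harvest every drop, but here that would probably lower the baseline I need. Irrigation return tends to grow into cultures with only about one cell in four positive for CD133, whereas undiluted ventricular fluid gives nearer two in three. I cannot rely on a few passages to even that out.

So I will request the opening aspirate, taken with minimal suction before irrigation starts, capped and labelled. Nothing from the canisters will enter its flask.

On arrival I will spin it for 10 minutes at 370 × g and plate on Matrigel. I need DMEM/F12 ready with N2, B27, nonessential amino acids, antibiotics, heparin (2 µg/mL), EGF and FGF2 (20 ng/mL each) and LIF (10 ng/mL). I will refresh it after one to two days and replate at 12,000 cells/cm².

Before handing over cells, I will check CD133 and the absence of CD45 at passage 3. Experience with this source is sparse, so for the early donors I will also grow canister cells apart and test them alongside.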